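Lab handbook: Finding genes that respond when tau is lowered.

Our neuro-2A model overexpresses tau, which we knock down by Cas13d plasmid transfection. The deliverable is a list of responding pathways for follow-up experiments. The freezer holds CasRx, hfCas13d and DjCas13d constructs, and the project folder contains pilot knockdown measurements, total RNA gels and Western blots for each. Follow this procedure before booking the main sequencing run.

1. Leave the pilot gels out of the enzyme decision, even as a pass-or-fail filter. Collateral cleavage can fill your pathway list with changes unrelated to tau, and rRNA can point you toward the worse enzyme. DjCas13d can dysregulate hundreds of genes without fragmenting rRNA, while the cleaner hfCas13d sometimes yields fragments. Disregard guide-dependent loss of Cas13 protein too, since it tracks damage poorly.

2. Move the enzymes into one backbone with mCherry on a separate cassette or behind a 2A peptide. No guide targets this reporter, so its guide-dependent loss reveals bystander damage.

3. Transfect three or four replicates per enzyme with a tau guide, and as many with a non-targeting guide. Match the spacers but use each ortholog's own direct repeat. Use the highest tau expression you plan to study, because scarce targets may not separate the enzymes.

4. Measure tau knockdown and mCherry at 48 hours. Keep exposure fixed so that wells are comparable.

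5. Subtract background, then divide each enzyme's targeting signal by its own non-targeting signal. This cancels baseline differences between constructs. At similar knockdown, take the ratio nearest one. This is the deciding measurement, so check it against replicate noise using the enzyme-by-guide interaction in a two-way ANOVA.

6. Blot a shared tag in non-targeting wells, because equal DNA can give unequal protein. You may need three- to fourfold less hfCas13d plasmid to match DjCas13d. If the dirtier enzyme is scarcer, excess expression is not the explanation. Otherwise, reduce its plasmid, add filler DNA and repeat.

7. Confirm with triplicate RNA-seq against each enzyme's own control, since the whole pathway list depends on this choice. Count increases and decreases of at least 1.4-fold at adjusted p below 0.1, remembering that these include downstream responses. Expect hfCas13d to be cleaner, though not necessarily harmless. The supporting evidence is thin and does not cover viral delivery, so recheck if your system changes.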